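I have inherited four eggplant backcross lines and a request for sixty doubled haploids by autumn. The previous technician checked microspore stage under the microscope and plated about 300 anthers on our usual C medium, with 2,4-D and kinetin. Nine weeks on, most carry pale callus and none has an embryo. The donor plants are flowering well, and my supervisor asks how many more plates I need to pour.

More of these plates would probably just give me more callus. The staging was right, so I suspect the medium: some genotypes that only callus on C form embryos directly, within a month, without auxin. I'll make half-strength MS with vitamins (2.2 g/L), 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Each line gets three dishes of 15 anthers on this and three on C, with embryos and callus counted separately. The recipe rests on one plant family, so I'll see my own counts before scaling up.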